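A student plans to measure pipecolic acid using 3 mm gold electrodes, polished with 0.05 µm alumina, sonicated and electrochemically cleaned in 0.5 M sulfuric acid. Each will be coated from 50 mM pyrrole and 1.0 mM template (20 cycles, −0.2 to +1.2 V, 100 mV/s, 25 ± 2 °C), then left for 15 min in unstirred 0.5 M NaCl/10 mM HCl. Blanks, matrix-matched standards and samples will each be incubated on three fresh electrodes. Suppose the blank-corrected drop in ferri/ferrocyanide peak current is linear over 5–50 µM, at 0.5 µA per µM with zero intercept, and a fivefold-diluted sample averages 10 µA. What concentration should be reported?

The step I would examine first is the wash. Twenty cycles to +1.2 V can build a substantial, partly overoxidized film, and 15 unstirred minutes might leave some template inside. A small molecule diffuses roughly a millimetre through water in that time, so the lack of stirring is a minor obstacle, although escape from the polymer could be much slower. To spoil the result, residual template would have to occupy nearly all the accessible sites or affect samples differently from standards. A linear response up to 50 µM shows that enough sites are free, and identically prepared fresh electrodes carry the same background into blanks, standards and samples.

Next, could anything run out or saturate? A 3 mm disc has an area of about 0.07 cm². Assuming a ten-minute incubation at 20 µM, diffusion would deliver roughly 0.1 nmol at most, against 2 nmol in even a 100 µL drop. Depletion is therefore small, and the standards share it. The top standard lowers the current by 25 µA, which is plausible beside the roughly 80 µA that a bare disc would give by cyclic voltammetry with a typical 5 mM probe. More directly, the sample's drop is only 40% of the top standard's, well within the demonstrated linear range.

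Neither concern changes the calculation. Taking the 10 µA as the blank-corrected drop, dividing by 0.5 µA per µM gives 20 µM in the diluted sample. The student should multiply by five and report 100 µM pipecolic acid in the original sample.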